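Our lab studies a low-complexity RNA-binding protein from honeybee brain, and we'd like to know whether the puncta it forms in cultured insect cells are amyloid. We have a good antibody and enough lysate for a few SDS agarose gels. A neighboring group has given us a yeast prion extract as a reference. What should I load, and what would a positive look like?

Load your lysate twice in 1% SDS buffer, once after seven minutes at room temperature and once after seven minutes of boiling. Treat the yeast reference identically and confirm that its smear collapses.

Your protein need not copy that behavior. An unfamiliar amyloid may remain partly polymeric when boiled, or may need boiling to get into the gel at all. A high-molecular-weight smear in either lane is therefore a positive. Experience with these patterns is narrow and comes from a fungal protein, so also test whether your puncta bind thioflavin T.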